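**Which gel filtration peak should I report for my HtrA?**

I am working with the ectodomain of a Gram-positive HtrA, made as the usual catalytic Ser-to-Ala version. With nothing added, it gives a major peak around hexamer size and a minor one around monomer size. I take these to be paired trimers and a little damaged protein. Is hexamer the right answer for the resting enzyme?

You cannot tell without running the wild type. Ser-to-Ala alone can push a normally monomeric HtrA into hexamers, and removing bound peptides cannot rule that out. This is not established for HtrAs generally, so compare yours.

Revert that residue, change nothing else, and purify without denaturing. Active ectodomains can be stable enough. Once you have verified full length and casein cleavage, run both versions at identical loads without substrate and report the wild type's state. Keep your small peak, too: Gram-positive ectodomains need not form trimers, and monomers can be perfectly healthy.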